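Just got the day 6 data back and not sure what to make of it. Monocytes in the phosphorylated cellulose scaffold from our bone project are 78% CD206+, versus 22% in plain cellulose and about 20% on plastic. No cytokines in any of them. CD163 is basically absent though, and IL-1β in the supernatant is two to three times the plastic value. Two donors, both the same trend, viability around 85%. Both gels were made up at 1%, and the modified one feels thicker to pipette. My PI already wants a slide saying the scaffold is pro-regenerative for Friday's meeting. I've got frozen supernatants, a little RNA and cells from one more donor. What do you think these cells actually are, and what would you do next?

My best bet is activated macrophages with a mixed phenotype. Phosphorylated nanocellulose can push monocytes into just this state without cytokines: high CD206, little CD163 and raised IL-1β. They aren't conventional M2a cells, and the markers don't establish a regenerative function.

I'd consider three explanations, in this order:

1. The phosphate groups are driving it, especially if your scaffold is nanofibrillar. Carboxylated and sulfated fibrils induce much less CD206 at similar stiffness, so charge alone doesn't explain it, though the mechanism is unknown. Your gels probably differ in stiffness despite both being 1%, so compare them by rheology in medium at 37°C and check pH and free calcium.
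2. The modified batch carries endotoxin or β-glucan. Test both gels using a glucan-blocked endotoxin assay with spike recovery, plus a glucan assay, bearing in mind that cellulose itself can register. Remake any contaminated batch.
3. Staining or recovery is exaggerating the difference. Check cell yields, unstained cells and cell-free gel, and confirm that your CD163 antibody stains a positive control.

Before Friday, run the endotoxin test and measure TNF, IL-6, IL-10 and CCL18 in the supernatants, including plain cellulose. High TNF and IL-6 would support inflammatory activation, while CCL18 and IL-10 without them would be more encouraging. Check absolute IL-1β too, since three times a barely detectable value means little. Spend the RNA on MRC1, CD163, MERTK, IL1B and two reference genes. CD163 is shed on activation, so its transcript helps distinguish shedding from absent expression.

Save the last donor until those results are back. Then compare both original gels with a diluted modified gel matched for stiffness (start near 0.5%), with and without the TLR4 inhibitor TAK-242 (about 1 µM). If cells allow, add a carboxylated gel of similar stiffness and substitution to test whether phosphate itself matters in your material. Include M-CSF plus IL-4, M-CSF plus IL-10, and GM-CSF references, and add CD86, CD14 and CD1a to look for dendritic-like cells. Keep the conditioned medium for an MSC mineralisation assay, which would test the regenerative claim.

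For the slide, I'd write: "Phosphorylated cellulose increases CD206 without added cytokines, with low CD163 and raised IL-1β (two donors; function untested)." Your PI can fairly add that early inflammation is part of normal bone healing.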